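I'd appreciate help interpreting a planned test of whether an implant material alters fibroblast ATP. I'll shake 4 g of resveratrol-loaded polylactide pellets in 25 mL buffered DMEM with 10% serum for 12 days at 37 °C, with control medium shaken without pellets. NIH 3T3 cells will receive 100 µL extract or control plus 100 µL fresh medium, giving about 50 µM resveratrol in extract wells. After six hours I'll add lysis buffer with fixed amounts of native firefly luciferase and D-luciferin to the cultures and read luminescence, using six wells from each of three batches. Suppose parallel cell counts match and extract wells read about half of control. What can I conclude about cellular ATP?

I first ask what lets light stand in for ATP. The assay was developed for samples in which luciferase works equally well in every well, leaving ATP as the only variable. Here the reagent goes straight into the cultures, so the enzyme meets everything in the extract. Matching cell counts rules out fewer cells, but says nothing about enzyme activity.

Could the polylactide products interfere? Lactic acid would have to shift the pH of both buffered medium and lysis buffer, and polylactide usually hydrolyses slowly at 37 °C. I doubt that could halve the signal.

Resveratrol is different, because it directly inhibits native firefly luciferase at low micromolar concentrations. An equal volume of lysis reagent would still leave about 25 µM, roughly ten times the concentration that can halve activity in a purified system. Serum binding, metabolism and high substrate concentrations may soften that inhibition, but it could easily explain the whole drop. It would also repeat faithfully across all three batches. Resveratrol can affect mitochondria, so a real ATP change remains possible, but this readout cannot isolate it.

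I would therefore conclude nothing yet about cellular ATP, and my likeliest reading of the halved signal is luciferase inhibition. To check, I'd run ATP standards in cell-free extract and control medium at the final assay dilutions, and add extract to untreated cells at the moment of lysis, keeping volumes matched. A similar drop in those wells would demonstrate interference. For the real measurement, I'd remove the medium and rinse quickly before lysis, then confirm equal recovery of an ATP spike in both lysates, since cells may retain resveratrol. Alternatively, I'd measure ATP by HPLC or LC-MS. Unloaded pellets and resveratrol alone would then show which component causes any decrease that survives.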